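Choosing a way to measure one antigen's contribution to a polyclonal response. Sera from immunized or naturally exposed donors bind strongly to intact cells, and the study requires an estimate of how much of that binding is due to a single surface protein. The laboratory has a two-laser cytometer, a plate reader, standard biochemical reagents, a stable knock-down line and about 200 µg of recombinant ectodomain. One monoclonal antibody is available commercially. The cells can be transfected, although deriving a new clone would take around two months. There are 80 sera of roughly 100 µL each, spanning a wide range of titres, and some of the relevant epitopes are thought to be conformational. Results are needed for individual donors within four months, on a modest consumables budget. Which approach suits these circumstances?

Use soluble ectodomain competition, read by flow cytometry on intact cells. The fraction of binding it removes estimates each donor's response to that protein, and it fits your serum, antigen and time.

1. Check that the ectodomain is monodisperse and blocks the monoclonal's cell staining. This supports correct folding only if that epitope is conformational.
2. Titrate each serum, starting around 1:50, and choose two dilutions below saturation. About 10 µL should cover everything.
3. Titrate competitor on a few strong sera until inhibition plateaus. At 10 µg/mL in 25 µL, 80 sera at two dilutions in duplicate consume 80 µg, leaving enough for pilots and repeats.
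4. Preincubate for an hour with ectodomain or an irrelevant protein bearing the same tag, stain cells on ice, and detect with fluorescent anti-IgG.
5. Convert background-subtracted signals to binding units using each serum's own dilution curve, and report the percentage removed. Include non-immune sera and a reference pool.

Cross-check 15 to 20 sera on the knock-down line, measuring its residual antigen with the monoclonal. Incomplete depletion understates the protein's share, making it a weaker primary assay. If your protein is unusually trypsin-sensitive, like most malarial PfEMP1 variants, mild digestion of the knock-down (10 µg/mL, 15 minutes, 37 °C) may strip the leftover and give a better baseline. Selectivity depends on dose and protein, so check that monoclonal staining disappears while other surface antigens survive.

A larger loss on untreated knock-down cells than with competition suggests your ectodomain lacks native epitopes, making competition a lower bound. If the pilot shows that discrepancy, switch to parental versus CRISPR knockout cells. A sorted pool takes three to four weeks and avoids cloning.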